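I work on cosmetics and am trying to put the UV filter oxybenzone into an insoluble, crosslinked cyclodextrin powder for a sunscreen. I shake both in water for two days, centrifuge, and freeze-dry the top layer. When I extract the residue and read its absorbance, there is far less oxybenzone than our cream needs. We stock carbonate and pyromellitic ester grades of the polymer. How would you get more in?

I would move to absolute ethanol and collect the powder by filtration. Although water pushes oxybenzone towards the cavities, very little dissolves, and only dissolved molecules can travel into the polymer. Your centrifuge may also be removing loaded particles. Addressing both can give something like ten times the content, though that expectation rests on little evidence and needs checking for your compound.

Try a spatula tip of each grade in ethanol first. I would favour the carbonate, as pyromellitic networks can go gummy. Dissolve 500 mg of oxybenzone completely in 50 mL, add 250 mg of polymer and stir in a foil-wrapped flask for 48 hours at room temperature. Filter, then dry the cake at 25 °C for about three days. Most of the oxybenzone will stay in the liquid. Treat flasks containing water and 50% ethanol identically.

For your assay, sonicate 20 mg in 10 mL of ethyl acetate for an hour and stir overnight. Report 100 × oxybenzone mass / polymer mass. Before calling it encapsulated, compare its electron micrographs, infrared and solid-state NMR spectra, and release with those of a matching dry blend.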